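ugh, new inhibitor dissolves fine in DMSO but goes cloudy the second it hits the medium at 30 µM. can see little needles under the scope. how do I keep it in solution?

Needles mean it's crystallising, so 30 µM is probably above its solubility in your medium. Better mixing may rescue it, but you may need a lower top dose.

Warm complete medium to 37 °C and add the stock while vortexing, before it goes on the cells. Do serial dilutions in DMSO, avoiding intermediates in PBS or serum-free medium. Try a 10 mM stock, giving 0.3% DMSO, or go to 0.5% if your cells tolerate it, with matched vehicle throughout.

To find the ceiling, make 1, 3, 10, 20 and 30 µM in cell-free medium and check under the scope immediately and after incubating for the length of your assay, since crystals can grow slowly. If the highest clear dose gives your full effect, stop there.

If you need more, try 10% serum or about 0.5% BSA if your medium is low in protein, or premix the stock with hydroxypropyl-beta-cyclodextrin, aiming for 0.1 to 0.5% final. Include a carrier control, and remember that these bind drug, so the free concentration may not rise. For a longer-term fix, ask about a more soluble analogue.

Don't filter the cloudy medium and use it, because you won't know the dose. You can, however, spin it down and run the supernatant on HPLC to measure how much stays dissolved.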